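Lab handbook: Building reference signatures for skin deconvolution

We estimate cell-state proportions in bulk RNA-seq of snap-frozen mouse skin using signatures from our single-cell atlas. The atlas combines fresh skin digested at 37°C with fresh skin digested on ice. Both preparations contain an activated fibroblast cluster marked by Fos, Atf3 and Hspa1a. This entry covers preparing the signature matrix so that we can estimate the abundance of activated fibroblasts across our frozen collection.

Verify the activated state before exporting its signature, because a state created during digestion will distort the estimated proportions. Its presence on ice does not validate it, since chilled cells still make stress transcripts.

1. Repeat both digestions in replicate with 10 mM 4-thiouridine for about 30 minutes under foil. The high dose offsets brief exposure and poor penetration, and is unsuitable for long incubations.
2. Process an unlabeled digest alongside them. It measures background and reveals whether the label disturbs expression and needs titrating.
3. Where feasible, label intact mice equally long and homogenize the skin. This helps distinguish fast natural turnover from induction, although injection can add stress.
4. Fix cells in 80% methanol and leave them in 10 mM iodoacetamide overnight at room temperature. For extracted RNA, use 10 mM iodoacetamide, 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C. Quench with DTT before making libraries. Alkylation makes the label read as T-to-C conversions.
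5. Accept conversions with base quality of at least 20. In bulk libraries, mask sites with over 25% mismatches or fewer than ten reads, because variants imitate labeling.
6. Divide each gene's conversions by its reference T bases sequenced. Flag values at least five standard deviations above the mean across genes, expecting roughly 1% of genes. Compare these with both controls to identify induction.
7. Delete molecules with two or more conversions, recount and recluster with the original settings. Vary the cutoff to check stability. This step matters most, because a tiny labeled fraction concentrated in a few markers can create a cluster. Regressing out a stock stress list could erase real activation.
8. Export signatures from the corrected clusters, dropping the activated category if it merges with other fibroblasts. If it remains, check its markers in immediately homogenized skin, because labeling is incomplete and cannot detect earlier stress, degradation or selective cell loss.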